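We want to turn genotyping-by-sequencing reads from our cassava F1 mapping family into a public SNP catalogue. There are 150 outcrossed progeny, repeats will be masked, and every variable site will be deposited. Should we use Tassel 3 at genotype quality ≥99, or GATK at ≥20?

Any disagreement earns an entry in your catalogue. Under such a rule, routine mismatches among unchanged things accumulate as novelties. Neuroscientists meet this when matching daily images of young mouse brains: a synaptic spot that merely moved is logged as one lost and another formed.

Your unchanged things are monomorphic sites, and each one with a false heterozygote pads the catalogue.

Start with GATK. Tassel 3 at those settings can give some thirtyfold more spurious SNPs while looking equally accurate at shared, segregating markers. The evidence is narrow, so check both full outputs. Assign sites to Mendelian classes by observed heterozygosity (below 0.2, 0.2–0.8, above 0.8), splitting the middle at minor allele frequency 0.37. Count errors separately in each, including every minor-allele call in the lowest class. Compare at equal yields of mappable calls, and leave that lowest class out of your deposit.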